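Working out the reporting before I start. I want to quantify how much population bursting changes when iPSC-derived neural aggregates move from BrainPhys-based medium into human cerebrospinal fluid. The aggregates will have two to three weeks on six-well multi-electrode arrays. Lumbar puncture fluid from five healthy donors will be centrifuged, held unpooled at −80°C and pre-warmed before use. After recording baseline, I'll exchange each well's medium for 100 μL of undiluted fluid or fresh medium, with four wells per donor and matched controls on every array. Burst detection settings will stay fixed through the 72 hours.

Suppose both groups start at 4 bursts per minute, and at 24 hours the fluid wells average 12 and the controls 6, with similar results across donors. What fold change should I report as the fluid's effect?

Your fluid wells rise from 4 to 12 bursts per minute, which is threefold, while the controls rise from 4 to 6, or 1.5-fold. The control rise captures the exchange itself and a day of maturation, so it needs to be divided out.

Freezing could alter the fluid, but to change your interpretation it would have to create or remove a substantial part of that difference. Salts, glucose and most small molecules and proteins tolerate storage at −80°C and a single thaw well. Some labile factors may decline, and carbon dioxide loss raises the pH, but 100 μL should re-equilibrate in the incubator within roughly an hour, long before your 24-hour reading. This is a reason to describe the fluid as frozen and thawed, with no numerical correction needed.

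I also considered whether the fluid's nutrients could run out. At roughly 3 mM glucose, each well holds about 0.3 micromoles. Assuming around 100,000 cells, a rough consumption estimate is 0.05 to 0.2 micromoles a day. Depletion could matter by 72 hours, but is unlikely at 24 hours, and BrainPhys starts with a similar glucose concentration.

Report a twofold increase in population burst rate relative to fresh medium at 24 hours, calculated as (12/4)/(6/4). Give the underlying threefold and 1.5-fold changes alongside it; the excess over control is 6 bursts per minute. Calculate the ratio for each donor against its matched controls, and base the confidence interval on those five donor values.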